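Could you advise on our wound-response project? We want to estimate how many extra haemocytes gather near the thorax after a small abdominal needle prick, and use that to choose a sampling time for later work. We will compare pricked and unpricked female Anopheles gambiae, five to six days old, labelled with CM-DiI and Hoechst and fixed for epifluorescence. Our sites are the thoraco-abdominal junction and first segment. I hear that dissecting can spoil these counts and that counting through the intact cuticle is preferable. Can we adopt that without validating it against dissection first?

Yes. Your species, sex, age and imaging are the ones for which intact counting is the default. Dissection can reduce the number of identifiable first-segment haemocytes and make thoracic cells less distinct. The best bet is that ripped flight muscle, which can absorb CM-DiI, drowns out their signal, though some cells may be displaced. Counting beforehand protects you from both.

After injecting the labels, give the live females 20 minutes at 27°C. Chill them on ice, inject 16% formaldehyde and trim off the head, legs and wings. With the body closed and its back facing the objective, examine both sites at 200–400×. Score cells that are 9–18 µm wide and positive for both stains.

Handle pricked and unpricked females alike at every sampling time. A wound can darken the cuticle, so confirm as you score that both groups offer a clear view. Treat your numbers as visible cells, since a few or more could remain out of sight.

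Go ahead, and choose your sampling time from the pricked-minus-unpricked difference in intact counts.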